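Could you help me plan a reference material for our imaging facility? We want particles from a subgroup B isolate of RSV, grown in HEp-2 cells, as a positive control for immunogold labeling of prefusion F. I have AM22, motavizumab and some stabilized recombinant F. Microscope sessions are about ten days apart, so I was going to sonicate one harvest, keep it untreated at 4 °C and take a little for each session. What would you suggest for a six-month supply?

Harvest gently, fix the particles while they are fresh at a formaldehyde concentration you have tested, and freeze aliquots. Refrigeration alone is unreliable because F changes shape spontaneously and permanently. In strain A2, sonication can leave little prefusion F, and about three days in the refrigerator leaves almost none. Your isolate may do better, since this guidance derives from one laboratory's Vero-grown A2, but you should establish that directly.

1. Confirm that both antibodies recognize your isolate's F, and find a capture antibody that interferes with neither. Run sandwich ELISA dilutions of the particles alongside stabilized prefusion protein. For each detector, select an absorbance within the linear range and multiply the corresponding standard concentration by the corresponding sample dilution factor. Divide the AM22 figure by the motavizumab figure. As motavizumab sees both conformations, this gives the relative prefusion level.

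2. Use that level to decide when to collect, trying about 60 hours after infection first. Scrape, clarify cold, leave out the sonicator and assay straight away. Label any unfixed particles that same day. Take most care here, because fixative cannot recover what is already lost.

3. Treat fresh portions with graded formaldehyde for 12–24 hours at room temperature, leaving one untreated. Center the series near 0.05% and go past both ends of 0.016–0.18%. Around 0.01% is likely too weak to stop decay. Avoid routine microscopy fixative strengths, since roughly 0.27% can already abolish most binding by both antibodies.

4. Choose the midpoint of the concentrations that keep both the prefusion level and total F high. State on the label whether the percentage means formaldehyde or formalin. Dialyze into 550 mM sodium chloride, as low salt may encourage refolding, and store at −80 °C. Verify inactivation before anything goes to the facility, because this ELISA cannot show it.

5. Compare fresh, aged and fixed portions over the six months. If motavizumab holds while AM22 drops on particles but not on the standard, F has refolded. If both drop, look for excess fixation, missing antigen or failed capture.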